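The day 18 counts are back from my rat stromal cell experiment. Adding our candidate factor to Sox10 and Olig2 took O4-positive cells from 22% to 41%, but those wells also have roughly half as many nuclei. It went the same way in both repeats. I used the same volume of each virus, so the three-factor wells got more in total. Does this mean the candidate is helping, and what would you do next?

Not yet. With half as many nuclei, 41% is equivalent to about 20% of the original count, so you have essentially the same number of O4-positive cells per well. The simplest explanation is that the extra virus or the candidate killed or slowed the O4-negative cells. Better conversion masked by toxicity is still possible, as is the candidate driving cell cycle exit.

If your cells are adipose-derived, change the readout too. Sox10 alone can induce O4 in them without full conversion, and the first converted cells take three to four weeks. Score small, branched cells positive for myelin-associated glycoprotein (MAG) at weeks four and six. For other stromal sources, check both markers against the controls first.

I would repeat with titred stocks, holding Sox10 and Olig2 constant, and compare these conditions:

- Run Sox10 and Olig2 as the baseline, with Sox10-only and vector-only wells to check the markers.
- Add empty or GFP vector matched to the candidate's dose, which is the key control.
- Add the candidate at full, half and quarter dose, each with matched total virus.
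- Give the candidate alone to see whether it reduces cell numbers itself.

Count nuclei at days 3, 7 and 18 and at scoring, with an EdU pulse and a death stain early on to separate arrest from killing. Use three independent isolates and report converted cells per cell plated alongside the percentage. Include a control seeded at half density, since crowding can itself affect conversion.

If filler virus reproduces the effect, it was viral load. If the candidate raises the absolute yield of branched MAG-positive cells, before or after T3, it is helping. If it only raises the percentage, it is probably enriching rather than converting.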